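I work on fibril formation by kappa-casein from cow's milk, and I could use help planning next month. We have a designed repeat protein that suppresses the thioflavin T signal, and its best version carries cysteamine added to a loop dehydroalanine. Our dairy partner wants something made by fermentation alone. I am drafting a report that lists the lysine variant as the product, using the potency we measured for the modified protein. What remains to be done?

That report would credit the lysine variant with potency it may lack. Your measurements belong to a chemically made D/L mixture, possibly with an altered loop, and fermentation yields only the L residue. How often this costs activity is unknown.

First, label the potency as the adduct's. Next, express the lysine variant and subject a portion to identical chemistry, to see whether processing itself contributes. Titrate both portions alongside the parent and adduct against one casein preparation. Promise a fermentation product only once the untreated variant reproduces the adduct's dose dependence and mode of inhibition.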